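When does a normal result say little? Campylobacter bacteria with partly impaired flagella can clump and settle normally in saline. A trace of detergent reveals the defect, possibly by weakening adhesion, and counting flagella confirms it.

Likewise, a bacterial sensor kinase can lose much of its activity and still control a reporter fully, because the remainder is sufficient. Assaying the purified enzyme uncovers the loss. Both tests can be passed with a fraction of normal capacity.

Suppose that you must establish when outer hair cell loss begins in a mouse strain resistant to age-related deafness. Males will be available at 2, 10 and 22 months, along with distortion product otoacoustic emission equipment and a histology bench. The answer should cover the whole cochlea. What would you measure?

| Case | Forgiving test | Direct measure |
|---|---|---|
| Flagella | Settling | Flagellar counts |
| Kinase | Reporter | Enzyme rate |
| Cochlea | Emissions | Cell counts |

The pattern matches, although the cochlear mechanism is unresolved. Waiting for emissions to fall would date the onset too late, or miss it altogether.

**Remember:** such mice can reach old age with little change in low- and mid-frequency emissions while roughly 45–75% of the corresponding outer hair cells disappear. Apical loss can be detectable by ten months.

**Do:** label whole mounts for myosin VI and actin at every age. Count 100 micrometre fields from apex to base, comparing each with the same place at two months. Never let a healthy base represent the apex.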